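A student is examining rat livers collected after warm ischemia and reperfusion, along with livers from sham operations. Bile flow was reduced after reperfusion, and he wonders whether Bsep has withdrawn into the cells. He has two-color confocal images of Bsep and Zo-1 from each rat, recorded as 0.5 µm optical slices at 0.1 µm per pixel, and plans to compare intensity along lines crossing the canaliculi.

Anchor the membrane measurement on the two Zo-1 peaks, and leave the canalicular center out of the calculation.

**1. What should he calculate, and why skip the center?**

He should calculate **M/(N + F)** from Bsep intensities summed across both flanks. M comes from a 0.5 µm band centered on each junction peak, N from the 0.5 µm immediately beyond it, and F from a 1 µm band deeper in the cell. The value drops as Bsep moves inward.

The center looks like the natural place to read a canalicular protein, but a slice this thin may meet either microvilli or fluid there. Darkness could thus mean absent membrane or absent transporter. That is probably why center/cytoplasm and inside/total scores separate groups less clearly.

**2. Which lines should enter the calculation?**

He should lay lines 8 µm long and 0.3 µm wide squarely across straight stretches without branches, after trying longer ones to locate the Bsep plateau. With the Bsep channel hidden, he should require Zo-1 peaks separated by 0.8–2.5 µm, adapting that range if his canaliculi are dilated. The heights must match within 15%, because equal peaks place membrane in the focal plane and unequal ones suggest tilt. The tails must be flat, and the dip must fall below 20% of the weaker peak. An automatic filter may pass just a few percent. He should rank these equally on symmetry and dip depth and take the top 20–30 from each image.

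**3. What would make his conclusion credible?**

Individual lines overlap too much to classify, so he should compare groups with each rat counted once. He should see symmetric twin peaks in the averaged Zo-1 signal, agreement among shams, and a reduced ratio in a known retrieval control. Since support for preferring this score is modest and its optical rationale has not been tested, he should present whole-profile variance alongside it.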